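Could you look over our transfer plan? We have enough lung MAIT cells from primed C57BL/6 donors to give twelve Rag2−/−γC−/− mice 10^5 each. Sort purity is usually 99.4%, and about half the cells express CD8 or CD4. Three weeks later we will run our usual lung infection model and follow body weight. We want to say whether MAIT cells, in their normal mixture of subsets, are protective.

Most people would trust the sort, fearing that depleting antibodies would leave only double-negative cells. But conventional contaminants can approach a tenth of T cells within a fortnight, and brief early depletion removes them with little lasting change in MAIT frequency or subset mixture. Give anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, on days 2 and 6 only. Keep your challenge date and analyse all three subsets. Add antibody-only hosts. Because modest subset shifts have not been excluded, also check MAIT numbers and proportions against recipients given no antibody.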